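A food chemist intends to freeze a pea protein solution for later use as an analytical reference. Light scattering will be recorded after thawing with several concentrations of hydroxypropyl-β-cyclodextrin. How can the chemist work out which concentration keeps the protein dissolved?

Large aggregates dominate scattering. Once their growth stops, the signal levels off, so flatness is compatible with near-total loss.

Centrifugation removes them. Assuming only protein absorbs at 280 nm after blanking, supernatant absorbance A is proportional to what remains, and matched, never-frozen absorbance A₀ to the total. Hence the precipitated fraction is 1 − A/A₀.

Submillimolar cyclodextrin helps some proteins, yet glutamate dehydrogenase in phosphate needs 75 mM although 1 mM flattens its trace. For pea protein, therefore, measure from zero across that whole range and take the lowest dose preventing precipitation.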